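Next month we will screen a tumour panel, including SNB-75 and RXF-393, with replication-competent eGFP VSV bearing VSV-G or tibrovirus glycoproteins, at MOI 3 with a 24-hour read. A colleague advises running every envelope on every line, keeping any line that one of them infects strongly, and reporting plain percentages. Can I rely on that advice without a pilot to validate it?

Yes, you can. This is the very system in which the effect is established. SNB-75 and RXF-393 resist VSV-G, yet the same core infects both efficiently when it carries Beatrice Hill virus G. A VSV-G filter would throw away those positives, and a VSV-G denominator would exaggerate them. Both lines also resist at least one tibrovirus glycoprotein, so a shortened envelope list could miss what works. Skip the pilot, run the full grid, retain lines with any strong signal, and give each envelope's percentage of positive cells with VSV-G beside it.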